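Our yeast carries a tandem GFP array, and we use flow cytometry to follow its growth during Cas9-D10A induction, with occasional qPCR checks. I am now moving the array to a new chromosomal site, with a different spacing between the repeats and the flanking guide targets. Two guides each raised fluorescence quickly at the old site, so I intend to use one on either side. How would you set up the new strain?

Remeasure each guide alone at the new site, then deliberately pair a strong one with a weaker one on the opposite flank. Position can change strength, so your old ranking may not hold. Use qPCR to calculate copies gained per generation, and start with a partner at a third to half of the leader's rate. Two strong nicks may be less than additive or fail, whereas a guide that hardly works alone can multiply the gain. Few pairs have been examined, so include a weak partner and keep whichever combination adds copies fastest.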